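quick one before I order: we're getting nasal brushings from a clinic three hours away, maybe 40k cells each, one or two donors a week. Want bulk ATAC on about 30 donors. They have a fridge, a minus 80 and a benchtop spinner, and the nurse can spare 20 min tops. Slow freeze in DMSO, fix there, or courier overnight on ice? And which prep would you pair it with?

I'd slow freeze in DMSO and pair it with Omni-ATAC. That fits the nurse's time, preserves chromatin well and lets you process donors in balanced batches.

Order a ready-made 10% DMSO medium such as CryoStor CS10, low-binding tubes, cryovials and a CoolCell. Have the nurse twirl the brush in 0.5 to 1 ml of cold freezing medium, remove it and put the vial into the CoolCell at minus 80 within ten minutes. Skipping the spin saves cells. Ship on dry ice every month or so, then store in liquid nitrogen.

Thaw quickly, dilute in medium with serum or BSA, and spin at 500 g for five minutes in a swinging bucket. Expect to lose up to half. Lyse for three minutes on ice, wash once, and tagment 10,000 to 20,000 nuclei in 25 µl with about 1.25 µl of commercial Tn5 for 30 minutes at 37°C.

Try three volunteer brushings fresh versus frozen first. If viability is below about 80%, treat with DNase and wash well before lysis. Record the epithelial and immune fractions too, since cell mix can swamp donor differences.

Overnight on ice in culture medium is the fallback if thaw recovery is poor, though every delivery becomes its own batch. I'd skip fixing, which adds timed steps at the clinic and usually costs signal.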